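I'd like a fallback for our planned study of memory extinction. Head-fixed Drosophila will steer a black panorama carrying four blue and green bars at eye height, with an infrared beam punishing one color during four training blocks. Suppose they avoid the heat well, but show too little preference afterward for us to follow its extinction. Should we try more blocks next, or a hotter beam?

Both options leave the cue on the same strip of retina. Where a stimulus lands can matter for remembering it even when it makes little difference to immediate behavior. Success during punishment won't expose this, since an animal can escape discomfort without retaining anything about the cue.

Your eye-height bars on black are such a case, for reasons still unknown. Flies can discriminate them and avoid the beam while scoring near zero afterward. You could spend weeks intensifying training and then abandon a strain that learns perfectly well.

Try raising the bar centers to 20° above the eye's equator first. For bars 20° high on a cylinder of radius R, put the edges 0.176R and 0.577R above the eye. Measure and level every head, since a 20° upward pitch cancels the gain in front. Tipping heads down is only a partial substitute, as it barely moves images at the sides. If memory stays weak, test separate groups from −20° to +30° in 10° steps, choose by heat-off preference, and confirm that height in fresh flies before starting extinction.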